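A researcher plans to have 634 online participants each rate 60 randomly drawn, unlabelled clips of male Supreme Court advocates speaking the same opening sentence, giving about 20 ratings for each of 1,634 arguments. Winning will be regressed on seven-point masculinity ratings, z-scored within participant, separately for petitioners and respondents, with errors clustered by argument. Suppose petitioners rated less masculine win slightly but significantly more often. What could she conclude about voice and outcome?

I picture myself as a participant hearing one sentence sixty times. I settle into my own use of the scale and perhaps tire, but I don't know who won. Could listeners like me manufacture an association? Z-scoring removes my baseline and spread, and random assignment scatters my tastes and fatigue across winners and losers. I supply only one of roughly twenty ratings per clip, so my quirks mostly add noise. If a whole subgroup's ratings tracked winning, they would still be hearing something in the recordings.

Now I picture the advocate. His voice is captured before the questioning and the decision, so the verdict cannot have altered it. However, he arrives with his age, experience, client and knowledge of his case's strength. These could influence both voice and outcome enough to explain a slight effect. He may also appear repeatedly, so I would check clustering by advocate, which could matter if significance is marginal.

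I would conclude that, among these male petitioners' advocates, sounding less masculine in the opening sentence is modestly associated with winning, and that rater habits are an unlikely explanation. She could not conclude that voice sways the justices, that changing it would help, or that the same holds for respondents.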